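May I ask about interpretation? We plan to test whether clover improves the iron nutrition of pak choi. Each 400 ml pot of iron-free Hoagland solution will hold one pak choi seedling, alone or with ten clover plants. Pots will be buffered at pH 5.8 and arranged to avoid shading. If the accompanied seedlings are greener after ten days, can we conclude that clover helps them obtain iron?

Your treatment adds consumers while the supply stays the same. Newcomers can then change a response simply by using up something it requires. Fly biologists meet this when an added receptor lowers a native receptor's signal, probably by monopolising their common partner.

Here clover is the newcomer, and it will draw on all the nutrients in the pot. If some of those promote yellowing, their removal would look like a gift of iron. Colour alone therefore couldn't support your conclusion.

There is reason to suspect this. In hydroponic Arabidopsis, manganese and zinc appear to worsen chlorosis by slipping in through the induced iron-uptake system. Crowded plants contain less of both and are greener, without necessarily holding more iron. Whether your mixture behaves that way needs testing.

Keep the lone seedling in 400 ml, with full-strength manganese and zinc, as your reference for strong chlorosis. Add pots crowded with a comparable mass of pak choi, and lone seedlings with both metals cut to one tenth. Then measure leaf iron, manganese and zinc. Greening with lower manganese and zinc but unchanged iron would point to competition.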